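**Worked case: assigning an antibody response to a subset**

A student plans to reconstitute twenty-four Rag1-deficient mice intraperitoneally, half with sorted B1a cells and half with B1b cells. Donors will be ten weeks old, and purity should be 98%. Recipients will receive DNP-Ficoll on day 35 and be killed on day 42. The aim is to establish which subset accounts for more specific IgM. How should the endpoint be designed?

The treatment here is a living population, defined only at the outset. Such a treatment need not stay constant, because its members may change character or multiply at different rates. If one group drifts towards the other, the contrast between them shrinks for reasons unrelated to their original abilities.

In B1 transfers, drift can be lopsided, with B1a recipients becoming mixed and B1b recipients changing little. CD5 loss and expansion of contaminants are both possible explanations. Equal titers could therefore be misread as equal responsiveness, even after correction for total B cells. Support is limited and differs between laboratories, so the student must check for drift directly.

Collect paired serum and counted lavage from every mouse. Gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, and only then separate them by CD5. Each subset's number is the live lavage count multiplied by its fraction of live cells. Examine these numbers by group, then plot specific IgM against each.

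If there are enough usable mice and the counts are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, present the two plots descriptively.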